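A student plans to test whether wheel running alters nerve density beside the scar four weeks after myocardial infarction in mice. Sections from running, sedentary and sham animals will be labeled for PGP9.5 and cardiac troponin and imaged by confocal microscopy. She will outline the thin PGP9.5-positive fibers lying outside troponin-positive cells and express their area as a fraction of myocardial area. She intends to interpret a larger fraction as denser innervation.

**1. When does PGP9.5 give a false picture of cardiac nerve supply?**

It does so when signal from all cells is combined and then attributed to nerves, as in a homogenate blot or the mean intensity of a whole field. PGP9.5 is UCHL1, and cardiomyocytes account for some three quarters of it in healthy mouse myocardium. They are also chiefly responsible for its elevation four weeks after infarction. A pooled signal can therefore rise without sprouting, or stay high while nerves disappear.

**2. Does that difficulty affect her measurement?**

It does not, because she counts only resolved fibers outside troponin-positive cells. Myocytes beside the scar may stain strongly for PGP9.5, but their troponin identifies them and keeps them out of her outlines. Extra UCHL1 within a myocyte adds no fiber area. Her readout already separates nerve from muscle, so PGP9.5 serves well here as a general marker of nerve fibers.

**3. How should she carry out and report the analysis?**

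She should cut sections at the same ventricular levels, stain all groups together, and include an isotype control to establish background. Next she should choose fields at a fixed distance from the scar edge, with corresponding locations in sham hearts, and acquire them with the same settings and optical thickness.

Working blind to group, she should mark the troponin-positive cells and outline the PGP9.5-positive fibers outside them, applying the same criteria throughout. For each field, nerve density as a percentage is 100 × fiber area ÷ myocardial area. She should then average the fields within each heart and compare groups using one value per mouse.

She should proceed with her design and report any difference in that percentage as a difference in innervation beside the scar.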